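Living things often look easier to harm in a laboratory substitute than in the setting it represents. Today's reading gives me two examples of that pattern, with no shared mechanism implied.

Targocil, which blocks export of a bacterial wall polymer, readily arrests Staphylococcus aureus in broth. In serum, the polymer can keep piling up at doses far above the one that stops growth, and the reason is unknown.

Wheat lines that fend off bunt fungus in the field can be scored as susceptible after artificial chilling and greenhouse growth. Extended cold probably favours infection and undermines some of their defences.

Now for my own job.

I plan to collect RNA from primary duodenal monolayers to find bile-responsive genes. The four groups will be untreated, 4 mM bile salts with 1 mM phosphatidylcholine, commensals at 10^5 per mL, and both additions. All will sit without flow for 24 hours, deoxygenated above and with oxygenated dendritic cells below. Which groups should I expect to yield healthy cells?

My single additions each reproduce only a fragment of the gut lumen, and fragments can be harsher than the whole. They are my broth and my greenhouse. If I added up their damage, I would predict disaster for the combination and might cancel my best group.

The actual expectation comes from this particular model, on slender evidence and without an explanation. Bile alone should kill many cells, commensals alone should overgrow and breach the barrier, and both together should leave it intact.

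I'll confirm that for my donor before sequencing, trying 0, 2, 4 and 8 mM with and without bacteria. I'll use live/dead staining and Lucifer Yellow, because dead monolayers can look normal. If combined wells at 4 mM match untreated ones, I'll keep that dose even when both single additions fail.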